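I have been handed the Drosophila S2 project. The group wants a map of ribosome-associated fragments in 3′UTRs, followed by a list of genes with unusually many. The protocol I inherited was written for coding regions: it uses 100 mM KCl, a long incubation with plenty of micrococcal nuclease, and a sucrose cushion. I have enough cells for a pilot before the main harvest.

My instinct is to keep the gentle buffer to protect fragile complexes, but that guards against the wrong thing. These fragments can stand salt. What destroys them is digestion, so low salt with lots of enzyme is a poor way to collect them.

I will start at 350 mM KCl, 5 mM magnesium and 5 mM calcium, with about 100 units for 40–60 minutes at room temperature. That could put as much as a fifth or a quarter of mRNA footprints in 3′UTRs, though I will sacrifice reading frame information.

Not every lab sees this, so my pilot will cross both salt concentrations with three enzyme doses on one lysate. I will score 3′UTR reads over all mRNA reads. Equal units may not mean equal digestion, so I also need gradients, fragment lengths and the 18S rRNA share.

For genes with at least 100 reads, I will plot that score against 3′UTR length over transcript length before calling anything unusual. Even then, I cannot call the fragments evidence of translation.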